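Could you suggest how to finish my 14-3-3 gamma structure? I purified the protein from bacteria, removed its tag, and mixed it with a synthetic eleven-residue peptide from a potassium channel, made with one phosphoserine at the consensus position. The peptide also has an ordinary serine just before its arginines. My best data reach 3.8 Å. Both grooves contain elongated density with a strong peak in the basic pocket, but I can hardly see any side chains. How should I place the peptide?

Most people would start by copying a known complex, and you should too. That shortcut can mislead when a fused peptide is phosphorylated by a co-expressed kinase, because a linker serine may acquire a phosphate and bind backwards. Your peptide was synthesized with its phosphate at one defined site, so the other serine offers no competing assignment. Superpose a high-resolution complex, substitute your residues, and put the phosphoserine on the peak in the standard direction. Refine with tight restraints, inspect an omit map, and trim whatever the density does not support.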